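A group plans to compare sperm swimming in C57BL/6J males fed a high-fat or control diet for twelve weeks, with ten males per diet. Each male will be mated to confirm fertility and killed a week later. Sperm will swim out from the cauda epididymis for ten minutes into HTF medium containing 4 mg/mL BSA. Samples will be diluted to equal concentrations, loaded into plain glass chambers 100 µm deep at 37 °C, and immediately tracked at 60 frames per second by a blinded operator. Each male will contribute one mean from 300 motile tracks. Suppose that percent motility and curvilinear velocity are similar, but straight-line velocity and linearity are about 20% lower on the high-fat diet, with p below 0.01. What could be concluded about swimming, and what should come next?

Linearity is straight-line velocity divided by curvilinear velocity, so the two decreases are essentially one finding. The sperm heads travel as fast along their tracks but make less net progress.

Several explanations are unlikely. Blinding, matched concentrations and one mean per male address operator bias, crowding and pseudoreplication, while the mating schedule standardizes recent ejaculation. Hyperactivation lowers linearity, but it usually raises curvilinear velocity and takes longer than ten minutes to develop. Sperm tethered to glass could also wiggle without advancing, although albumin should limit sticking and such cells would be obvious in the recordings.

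Does anything in this preparation depart from the conditions in which the assay normally works? The sperm come directly from the cauda epididymis into medium containing albumin, and a depth of 100 µm leaves room for the beat. Both groups are recorded promptly in identical warm chambers. The mating a week earlier does not change the source of the sample. Nothing here gives a reason to doubt the measurement.

The conclusion is therefore that sperm from high-fat males swim less progressively under these conditions, with no detected change in the motile fraction or in speed along the track. With ten males per diet and p below 0.01, confidence in that is fairly high, although the true reduction could be somewhat larger or smaller than 20%. The result does not identify a mechanism or establish reduced fertility.

The next step is to repeat the comparison in an independent set of males with the same assay, adding high-speed recordings of the flagellum to see whether beat amplitude or asymmetry accounts for the lost progress. If the difference holds, in vitro fertilization at matched sperm concentrations would begin to test whether it matters for function.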